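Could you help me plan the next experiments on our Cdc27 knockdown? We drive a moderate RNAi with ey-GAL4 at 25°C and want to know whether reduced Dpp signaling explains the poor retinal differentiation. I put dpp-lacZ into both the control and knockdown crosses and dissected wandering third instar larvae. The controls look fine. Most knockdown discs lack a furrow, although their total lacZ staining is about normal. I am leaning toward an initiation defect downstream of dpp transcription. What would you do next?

Rebuild the cross so that you can compare the knockdown with and without dpp-lacZ, and base your diagnosis on the discs that lack it. This reporter can leave healthy discs untouched while converting poor furrow progression into apparent initiation failure in a partial knockdown. Neither normal controls nor normal lacZ totals rule that out.

1. Raise four groups at 25°C, preferably siblings: ey-GAL4 alone, with dpp-lacZ, with RNAi, and with both. Look up the reporter's regulatory DNA and insertion site.

2. Stain for Elav and inspect furrow morphology. Record the proportion of discs with a furrow, eye field area, and Elav-positive area divided by eye field area.

3. Compare each knockdown with its matching control. This is the deciding step. If the RNAi's effect differs in reporter carriers, that chromosome is a modifier. Extra dpp regulatory DNA might dilute Dpp autoactivation, but that is untested, and the insertion or background could be responsible.

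4. Classify the reporter-free discs. Photoreceptors at the posterior midline mean that the furrow started. Lagging edges suggest poor reinitiation along the lateral margins. A milder knockdown at 18°C may make this easier to see.

5. Stain reporter-free discs for phospho-Mad. If it is unchanged, turn to Wingless, which opposes Dpp, and put any Wingless reporter through the same comparison.

6. Ask whether disc size and mitotic counts track severity, and whether blocking apoptosis with P35 helps. A cell-cycle target does not guarantee a growth explanation, although stronger depletion may well shrink the eye.

7. Reproduce the reporter-free defect with an independent hairpin, and rescue it with an RNAi-resistant transgene.

You can keep using dpp-lacZ under these conditions if it leaves severity unchanged and the phenotype has room to worsen. Two groups that both lack furrows entirely cannot settle the question.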